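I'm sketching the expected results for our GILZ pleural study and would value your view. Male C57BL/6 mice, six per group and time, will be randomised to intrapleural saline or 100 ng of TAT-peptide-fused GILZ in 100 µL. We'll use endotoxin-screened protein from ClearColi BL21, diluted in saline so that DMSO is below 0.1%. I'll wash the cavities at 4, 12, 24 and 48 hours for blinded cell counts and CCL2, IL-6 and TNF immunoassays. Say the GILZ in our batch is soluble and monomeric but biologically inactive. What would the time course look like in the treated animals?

Your treated mice receive three things that the saline mice don't: the TAT-bearing protein, any bacterial contaminants and a trace of DMSO. The needle injury and fluid volume should cancel between groups, but these won't, so each needs sizing up.

TAT is cationic and could irritate the mesothelium or activate mast cells. However, assuming a fusion of roughly 20 kDa, 100 ng is about 5 pmol, or 50 nM in the injection, and contains under 10 ng of tag. Such effects generally need micromolar concentrations, so I wouldn't expect them here. Less than 0.1 µL of DMSO is similarly negligible.

The contaminants deserve a closer look, because ClearColi makes lipid IVA, which doesn't activate human TLR4 but does stimulate the mouse receptor. The strain alone is therefore no guarantee. Still, a batch at 1 EU/µg would deliver only 0.1 EU, roughly 10 pg of LPS equivalent, whereas pleurisy is usually induced with tens to hundreds of nanograms. Limulus and factor C assays respond to lipid IVA, so passing either leaves a wide margin. A human-cell screen alone wouldn't give that assurance.

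I would therefore sketch the treated curves on top of the time-matched saline curves. At 4 hours, both groups may show a few neutrophils and a small rise in IL-6 and CCL2 from the injection, with TNF low or undetectable. That should be fading by 12 hours, and at 24 and 48 hours both should be near baseline, with mostly resident macrophages and lymphocytes. Inactive GILZ should produce no extra cytokine peak or late monocyte influx.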